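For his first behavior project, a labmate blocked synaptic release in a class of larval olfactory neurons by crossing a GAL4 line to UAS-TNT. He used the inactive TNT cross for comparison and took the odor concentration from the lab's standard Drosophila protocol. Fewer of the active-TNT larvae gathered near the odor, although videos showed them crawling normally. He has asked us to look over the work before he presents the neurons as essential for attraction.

His result has two possible readings. The neurons may matter, or larvae from the active TNT stock may respond poorly whether or not GAL4 is present. Such a deficit can persist after backcrossing and appear at a dose that attracts wild type maximally. Its cause is unsettled, but an inactive protein cannot control for leakage of an active one. The videos do not decide the matter, because a larva can crawl well and still detect odors badly.

We recommend the following work.

1. He should add two crosses, mating each TNT line to the background strain. The active one is the crucial addition.

2. He should test these and the inactive driver cross across several odor concentrations, then lock in the lowest that attracts all three strongly and to a similar degree. This must precede any further testing of silenced larvae. It matters most because a control that is already impaired leaves little room to resolve a real effect. If the driverless active larvae behave normally at the standard dose, he can keep it. The artifact is known from only one odorant and assay, so his stocks may well pass.

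3. He should run the four genotypes in parallel, each on about 20 plates of 50 larvae. Each plate is scored as the odor-zone count minus the solvent-zone count, divided by their sum.

4. He should analyze the scores by two-way ANOVA on driver presence and TNT form. In post-hoc tests, silenced larvae must fall below both the inactive driver cross and active TNT alone. The effect to report, with its confidence interval, is (driver with active − driver with inactive) − (active alone − inactive alone).

5. He should verify that active TNT under an unrelated driver spares attraction, and seek confirmation without TNT, perhaps from a receptor mutant.

If active TNT lowers attraction equally with and without the driver, he has not shown a role for the neurons. A positive result applies only to his tested dose. Until then, his slides should report just the genotype difference.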